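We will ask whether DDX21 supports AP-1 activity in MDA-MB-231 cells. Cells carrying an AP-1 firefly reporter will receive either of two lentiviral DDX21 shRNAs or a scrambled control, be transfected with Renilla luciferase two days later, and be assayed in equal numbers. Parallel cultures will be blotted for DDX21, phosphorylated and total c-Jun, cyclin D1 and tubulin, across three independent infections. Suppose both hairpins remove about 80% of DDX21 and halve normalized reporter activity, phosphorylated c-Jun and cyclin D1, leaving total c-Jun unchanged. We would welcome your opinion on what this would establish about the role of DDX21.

If this experiment misled despite two concordant hairpins, the likeliest hidden step would lie between DDX21 loss and the readouts. DDX21 helps process ribosomal RNA, so its depletion might damage the nucleolus and depress the cell generally. Both hairpins would reproduce that effect, and long-lived tubulin would not reveal it.

To explain the results, however, such damage would have to halve c-Jun phosphorylation while sparing total c-Jun, and lower firefly twice as much as Renilla. A general collapse in protein synthesis should also reduce c-Jun, which turns over quickly, and Renilla, which must be made after knockdown has begun. Nucleolar stress also tends to activate JNK, and its classic p53 response is compromised in these p53-mutant cells. Slower ribosomal RNA processing is plausible and need not dismantle the nucleolus, so wholesale damage is an unlikely explanation. Cyclin D1 is the weakest evidence, since it falls with many kinds of growth slowing.

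Normalization is the other possible blind spot. The firefly reporter is already resident, whereas Renilla is introduced after infection, so a change in transfection efficiency would not cancel. Renilla would have to double in depleted cells to create the whole effect, yet impaired cells would more probably express less and mask the decrease. Raw counts from the equal cell numbers will show this, and the phosphorylation result is independent of either luciferase.

The results would therefore support the conclusion that DDX21 is needed for full AP-1 activity and c-Jun phosphorylation in MDA-MB-231 cells, without being needed to maintain c-Jun abundance. The fall in cyclin D1 is consistent with reduced AP-1 output. They would not establish that DDX21 acts directly on c-Jun, that its helicase activity is required, or that the effect is independent of ribosome production. Those are further questions about mechanism, and the stated conclusion stands without them.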